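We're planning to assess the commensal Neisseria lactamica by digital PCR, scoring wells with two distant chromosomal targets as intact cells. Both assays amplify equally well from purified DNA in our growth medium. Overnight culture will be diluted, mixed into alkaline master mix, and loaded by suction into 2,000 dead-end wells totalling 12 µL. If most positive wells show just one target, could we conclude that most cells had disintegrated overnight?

A weak assay would be the obvious source of single positives, but yours perform equally in this medium. The harder issue is that the specimen changes chemical surroundings while its contents are still free to disperse. Fragments carry no record of when they formed, so breakage during preparation gets attributed to the specimen's earlier history.

Your singles could thus come from the overnight flask or from the reaction tube, and you might greatly overstate disintegration in culture. The related gonococcus is known to lyse in alkaline conditions, including PCR reagents. That makes the same behaviour worth suspecting in N. lactamica, without proving it.

To find out, spin some culture at 1,000 × g for 15 minutes and assay the supernatant at the same dilution. DNA that was already free should give similar numbers of singles in both samples, whereas an excess in the whole suspension suggests lysis during handling.

Also try the loading order used for gonococci, since speed alone merely trims the contact time. Introduce about 250 colony-forming units in 2.5 µL of fresh medium, then 8 µL of PCR mix containing 5 µL of 2x master mix, then oil. Cells are thereby confined before the reagents can open them. Run a premixed chip beside it, and base any claim about overnight disintegration on the singles that remain when cells go in first.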